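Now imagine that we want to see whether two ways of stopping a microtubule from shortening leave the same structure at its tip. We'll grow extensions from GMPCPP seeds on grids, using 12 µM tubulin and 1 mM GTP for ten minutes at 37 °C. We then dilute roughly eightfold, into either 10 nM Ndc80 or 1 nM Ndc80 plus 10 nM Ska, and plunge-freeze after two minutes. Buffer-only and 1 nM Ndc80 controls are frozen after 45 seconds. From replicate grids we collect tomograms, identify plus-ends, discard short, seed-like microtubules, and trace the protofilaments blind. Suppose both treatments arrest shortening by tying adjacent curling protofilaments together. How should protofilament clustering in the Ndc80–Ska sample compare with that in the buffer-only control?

Your dilution leaves about 1.5 µM tubulin, so unprotected extensions should shorten, with their protofilaments peeling outward largely independently. Tying neighbours together would make them follow similar paths, which is what your tracing will score as clustering.

The main thing to consider is whether the ends surviving two minutes are just GMPCPP seeds. These would have to make up much of the analysed set to determine the result. However, ten minutes of growth should add roughly several micrometres, you discard short, seed-like microtubules, and a treatment that arrests shortening will preserve extensions. An occasional long seed could slip through, but it is unlikely to dominate. Loss of extensions should chiefly reduce the yield of usable control ends.

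The freezing times also differ, so extra time alone might conceivably allow curls to associate. On a shortening end, though, the curls are continually shed and renewed, so they have little opportunity to mature. Freezing at 45 seconds is a sensible way to catch control ends before they disappear. Any selection for unusually stable control ends would probably narrow the difference.

You should therefore see more clustering with Ndc80–Ska than with buffer alone, with fewer isolated protofilaments and a larger share in groups of two, three or more. The distribution should shift in the same direction as with 10 nM Ndc80, though not necessarily by the same amount. If 1 nM Ndc80 alone resembles buffer, that would show that adding Ska produces the clustering at this otherwise insufficient Ndc80 concentration.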